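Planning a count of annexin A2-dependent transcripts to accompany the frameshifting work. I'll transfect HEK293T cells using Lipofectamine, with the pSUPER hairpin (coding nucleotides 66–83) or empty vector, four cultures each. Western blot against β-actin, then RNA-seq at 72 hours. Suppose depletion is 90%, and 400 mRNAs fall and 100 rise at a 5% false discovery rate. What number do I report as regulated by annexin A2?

No number can yet be reported as regulated by annexin A2. The supportable statement is that 500 mRNAs, 400 down and 100 up, differ between this hairpin and empty vector.

The hairpin's guide strand can also act like a microRNA, repressing transcripts with 3′ UTR matches to its seed. Such effects can reach hundreds of mRNAs, which is the size of the whole list, and they mainly lower expression, as seen here. Empty vector makes no hairpin, so it controls for neither this nor competition with endogenous microRNAs. The 90% depletion confirms only that the intended target was hit. Off-target changes reproduce across all four cultures, so the 5% false discovery rate does not remove them.

Add a non-targeting hairpin and at least one more annexin A2 hairpin with a different seed, and ideally a rescue with hairpin-resistant cDNA at near-normal levels. Check the falling transcripts for enrichment of seed matches. Then report the number that change in the same direction with both hairpins and are restored by rescue, which may be far below 500.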